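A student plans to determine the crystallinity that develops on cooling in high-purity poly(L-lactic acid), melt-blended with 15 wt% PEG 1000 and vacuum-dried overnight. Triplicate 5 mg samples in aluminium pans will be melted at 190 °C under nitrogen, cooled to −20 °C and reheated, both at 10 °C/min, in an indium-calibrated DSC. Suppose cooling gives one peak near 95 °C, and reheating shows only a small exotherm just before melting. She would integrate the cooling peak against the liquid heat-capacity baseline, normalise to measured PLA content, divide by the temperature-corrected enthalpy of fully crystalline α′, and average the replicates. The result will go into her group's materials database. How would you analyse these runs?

Crystallinity here is a measured heat divided by a reference heat, so we can check the two separately. The measured part looks sound. Drying and nitrogen limit degradation, and integrating the cooling peak avoids the reorganisation that complicates melting. PEG 1000 crystallises far below 95 °C, so it won't contribute to that peak, and normalising to measured PLA content handles the dilution. The liquid baseline is a reasonable reference, and correcting for temperature is right because crystallisation releases less heat at 95 °C than melting absorbs near 170 °C.

The reference heat depends on which crystal form grew. In neat PLLA, we'd expect mostly disordered α′ below roughly 100 °C, and ordered α above roughly 120 °C. But those boundaries aren't fixed. Adding 15% PEG makes the chains considerably more mobile and can let α form at lower temperatures. The cooling peak also spans a range, with its first crystals growing above 95 °C. We could therefore have a mixture, or even mostly α, under a single peak.

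Does the reheating trace settle it? A small exotherm just before melting is consistent with α′ converting to α, so some α′ is plausible. However, a mixture would give that feature too, and overlapping melting and recrystallisation prevent us from reading phase fractions from its size. The absence of cold crystallisation suggests that crystallisation largely finished on cooling, without identifying the form. This matters because the α enthalpy is, as a rough estimate, a third larger, so treating α as α′ would inflate the result by up to that proportion in every replicate.

I'd keep her integration and normalisation, and add one check before the database entry: wide-angle X-ray scattering on a sample given the same cooling, without reheating. She can then use the temperature-corrected enthalpy for the form found, or a weighted value or range for a mixture. I'm moderately confident that assuming pure α′ risks a meaningful overestimate in this blend.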